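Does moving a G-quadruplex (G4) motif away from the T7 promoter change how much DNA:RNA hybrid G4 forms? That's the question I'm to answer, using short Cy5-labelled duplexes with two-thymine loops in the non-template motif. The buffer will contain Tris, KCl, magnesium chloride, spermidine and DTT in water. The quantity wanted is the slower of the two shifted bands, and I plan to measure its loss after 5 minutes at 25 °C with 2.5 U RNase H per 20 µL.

Would that digest miss anything I need? It would if I were adding up all the R-loops. On these templates the faster band, whose displaced strand holds an intramolecular DNA G4, partly survives gentle treatment, especially with short loops. A total based on lost signal can then come out low.

But my question concerns only the slower band, and this digest removes it completely on short thymine-loop T7 templates. Some hybrid G4s made in 30% DMSO do withstand RNases, but my buffer has no DMSO. The signal lost from that position therefore equals the signal that was there, whatever happens further down the lane.

Since labs report differing sensitivities, I'll confirm that the slower position is empty in the treated lanes I'm already running. I'll excite Cy5 directly, express the slower band as a percentage of each lane's DNA, and subtract the treated value from the untreated one. The plan stands, and I'll plot that loss against distance from the promoter.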